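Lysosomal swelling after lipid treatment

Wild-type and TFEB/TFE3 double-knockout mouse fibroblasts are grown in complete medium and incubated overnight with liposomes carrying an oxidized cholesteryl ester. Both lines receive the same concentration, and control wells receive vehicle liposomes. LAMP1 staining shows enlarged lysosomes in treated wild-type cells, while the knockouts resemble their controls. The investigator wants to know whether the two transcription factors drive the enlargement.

Measure uptake first, then give each line the concentration that produces the same internal load. These knockouts can take up less even when fed, accumulating less dextran and no detectable extra cholesterol from liposomes. Their lysosomes may stay small because the lipid never arrives.

Test several doses and times, including early times and higher knockout doses. Wash the cells, assay total cholesterol per milligram of protein, and subtract the matched vehicle value to obtain load. Check vehicle toxicity, and confirm that labeled lipid reaches lysosomes.

Repeat the staining at several matched loads, remeasuring load and keeping an equal-dose pair. Within the overlap, fit lysosome area = genotype + load + genotype × load. A shared curve suggests that delivery explains the difference, whereas separate curves support a role after uptake. Without overlap, the question remains unresolved. A mediation claim also calls for nuclear translocation and target gene induction in wild type.

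Evidence for the uptake deficit is limited, and laboratories report mixed results, so check your own lines with a short dextran pulse.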